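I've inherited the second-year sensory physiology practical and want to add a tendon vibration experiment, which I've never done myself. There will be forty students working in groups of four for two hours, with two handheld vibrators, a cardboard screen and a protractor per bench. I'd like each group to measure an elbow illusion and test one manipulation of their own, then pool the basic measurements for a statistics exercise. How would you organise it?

I'd have everyone do the same biceps vibration and arm matching task, rotating through subject, vibrator operator, protractor reader and recorder.

The subject rests both elbows on the bench, eyes closed, with the test forearm behind the screen and supported at about 45°. Press the vibrator firmly on the biceps tendon just above the elbow crease for 30 seconds, then have them match the felt angle with the other arm while it's still running. Most feel the elbow straighten by several degrees. Give each student three trials with the vibrator on and three with it touching but off, in random order. Precede each with a brief biceps contraction to standardise muscle history, and rest a minute afterwards.

I'd divide the time like this:

- Spend 15 minutes on the briefing and a demonstration, without revealing the expected direction.
- Allow 50 minutes for the basic measurements.
- Give 30 minutes to their own manipulation, with a written prediction first. Good options are triceps vibration, seeing the arm, or using both vibrators on biceps and triceps together.
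- Keep 25 minutes for pooling and discussion.

Use a shared spreadsheet with one row per student and extension defined as positive. They can compare on and off means with a paired t test and confidence interval, and discuss why n is 40 rather than 240. Keep those who feel nothing in the dataset.

Above all, try the vibrators on a few colleagues well beforehand. You want about 80 Hz and 0.5 to 1 mm of movement, which some massagers won't deliver. If the illusion is weak, check that the arm is relaxed, then reposition the tip. Marks on the wrist and elbow make protractor readings much more consistent. If the elbow still disappoints, Achilles vibration while standing with eyes closed gives a dependable backward lean, but needs a spotter.

Make being a subject voluntary, excuse anyone with an arm injury or nerve problem, and check whether your teaching ethics approval covers the addition.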